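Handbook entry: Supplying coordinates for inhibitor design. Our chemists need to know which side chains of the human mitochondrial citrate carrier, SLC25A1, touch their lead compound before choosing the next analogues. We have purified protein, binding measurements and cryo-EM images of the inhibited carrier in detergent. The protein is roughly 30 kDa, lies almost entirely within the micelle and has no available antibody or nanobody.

1. Try epitope grafting before BRIL, whose junctions can bend and blur the pocket.
2. Confirm that the loop between helices 4 and 5 is variable, mutable and similar in length to uncoupling protein 1's, because that loop has a nanobody.
3. Transplant the donor loop and supporting residues in register, without linkers, for rigidity.
4. Add that nanobody, adapted to bind the universal Fab NabFab, then NabFab and its elbow-stiffening nanobody, to provide mass for alignment.
5. Verify wild-type transport, inhibitor binding and resolved pocket side chains before releasing coordinates, because precedent is thin.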